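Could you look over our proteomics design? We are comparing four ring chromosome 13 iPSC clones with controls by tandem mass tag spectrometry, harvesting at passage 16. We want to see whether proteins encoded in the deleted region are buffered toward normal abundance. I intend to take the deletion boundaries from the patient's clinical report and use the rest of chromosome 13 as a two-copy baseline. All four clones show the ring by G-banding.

Split each passage 16 harvest between protein and DNA. Rings can lose or duplicate large stretches in iPSCs while remaining visible in every metaphase, so your baseline may be partly single-copy, which would mimic buffering.

Array each clone's DNA with SNP probes. Convert segment log2 ratios L to copies with C = 2 × 2^L, calibrating on regions of known dosage, and model protein abundance against C. Check for two copies with chromosome-wide homozygosity, which indicates that a duplicated normal homologue replaced the ring. Keep the clinical boundaries only where this DNA confirms them.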